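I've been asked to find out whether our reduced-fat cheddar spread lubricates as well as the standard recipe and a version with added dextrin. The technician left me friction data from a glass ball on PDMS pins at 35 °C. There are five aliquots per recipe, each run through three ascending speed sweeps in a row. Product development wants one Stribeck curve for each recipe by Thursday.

Which sweeps actually describe the product? My habit would be to pool all fifteen, but sliding may merge fat droplets into a film that stays in the contact and lowers later friction. The standard recipe could change much more than the dextrin one, so pooling could shrink the gap I'm looking for. Dropping sweep one would be worse.

I'll confirm that every aliquot was fresh, rested equally and had no running-in. Then I'll calculate the mean and standard deviation across aliquots at each speed, keeping sweep numbers apart. The mean first sweep becomes each recipe's curve.

Sweeps two and three get their own panel on shear stability, with each aliquot's fall in peak friction from first to third, (μ₁ − μ₃)/μ₁. Before smoothing, I'll look for dips in the first sweeps, since material beyond a dip may already be altered.

I'll compare recipes at the boundary peak and at 10 and 100 mm/s, nearer eating speeds. Coalescence is only inferred from curve shapes, so I'll request microscopy before and after sliding.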